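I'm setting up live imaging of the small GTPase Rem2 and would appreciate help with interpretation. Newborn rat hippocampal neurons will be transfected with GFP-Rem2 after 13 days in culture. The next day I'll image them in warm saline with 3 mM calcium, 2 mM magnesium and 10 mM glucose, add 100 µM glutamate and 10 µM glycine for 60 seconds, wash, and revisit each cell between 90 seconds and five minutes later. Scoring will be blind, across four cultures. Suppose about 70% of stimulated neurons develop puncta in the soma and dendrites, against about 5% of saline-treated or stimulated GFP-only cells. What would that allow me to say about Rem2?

You could say that glutamate and glycine stimulation rapidly redistributes GFP-tagged Rem2 into somatic and dendritic puncta in most hippocampal neurons. A difference of 70% versus 5%, scored blind and consistent across four cultures, would be strong evidence.

The main alternative I would consider is dendritic beading, since 100 µM glutamate can cause local swellings that make any soluble fluorescent protein look punctate. However, your stimulated GFP-only neurons receive the same insult and rarely score positive, so beading is a poor explanation. That control also shows that the response requires the Rem2 part of the fusion, while the saline group accounts for handling and repeated imaging. Appearance within five minutes points to movement of existing protein, because that is too soon for appreciable new GFP to be made and mature.

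The experiment leaves the responsible receptor and the identity of the puncta for later work. As it stands, it supports the conclusion that Rem2 localisation, as reported by the fusion, responds to glutamatergic stimulation within minutes.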